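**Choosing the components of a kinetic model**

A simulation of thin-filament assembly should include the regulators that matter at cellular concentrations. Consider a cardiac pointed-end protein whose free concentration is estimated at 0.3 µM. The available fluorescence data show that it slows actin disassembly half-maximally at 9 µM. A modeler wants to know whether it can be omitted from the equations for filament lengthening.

The decision requires a constant measured on growing filaments. In the rate law r = 1 − A·c/(K + c), r is relative rate, c is regulator concentration, A is maximal inhibition, and K is the midpoint. Inserting 9 µM predicts at most about 3% inhibition. Yet obstructing addition is a separate activity from preventing loss, and its K can be around a hundredfold smaller. If that held here, the protein would exert roughly three quarters of its full effect.

To obtain the right parameter, expose seeds (0.8 µM F-actin, 8 nM capping protein) to a series running from a few nanomolar into the micromolar range. Add 2 µM actin monomers carrying 8% pyrene label under polymerizing conditions. Scale the initial slopes to the regulator-free reaction and fit the same law, including tropomodulin as a benchmark.

Use the new A and K for lengthening, and reserve 9 µM for shortening. The hundredfold figure comes from limited test-tube evidence and cannot replace this measurement, which may yet justify omitting the protein.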